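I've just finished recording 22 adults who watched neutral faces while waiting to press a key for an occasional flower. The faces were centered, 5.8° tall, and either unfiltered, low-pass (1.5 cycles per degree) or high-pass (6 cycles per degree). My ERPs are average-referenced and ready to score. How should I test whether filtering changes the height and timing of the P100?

Score all conditions at PO7 and PO8. Faces like your high-pass set can turn O1, Oz and O2 negative around 100 ms, so including those channels can distort the comparison. Not every lab finds this, so plot all five channels condition by condition, because collapsing can mask it. Retain only channels that always show a positive peak.

Take the highest local maximum before the N170 within one shared window, stretching 60 to 140 ms later if any peak needs room. Expect no particular ranking of latency or amplitude, as both differ across labs.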